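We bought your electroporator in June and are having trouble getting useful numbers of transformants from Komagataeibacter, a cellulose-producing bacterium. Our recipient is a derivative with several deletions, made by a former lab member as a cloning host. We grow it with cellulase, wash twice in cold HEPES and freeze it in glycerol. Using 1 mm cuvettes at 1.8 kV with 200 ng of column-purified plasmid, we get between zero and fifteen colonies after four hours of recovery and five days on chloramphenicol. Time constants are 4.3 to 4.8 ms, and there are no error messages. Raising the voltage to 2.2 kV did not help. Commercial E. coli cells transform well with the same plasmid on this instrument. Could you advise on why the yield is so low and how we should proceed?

Your time constants and E. coli results indicate a normal pulse, so we suspect restriction or a poorly suited plasmid first, followed by cell preparation. Please check what was deleted, as your host may retain restriction systems or have acquired a transformation defect.

Return to 1.8 kV and compare your strain with its parent, using your plasmid and a proven Komagataeibacter vector, such as a pBBR1 derivative. Include no-DNA controls. If only one host or vector performs well, switch to it. Also try plasmid reisolated from a verified transformant. A large improvement points to restriction, which usually calls for protective methylation or a restriction-deficient host. Before either, try plasmid from dam/dcm-deficient E. coli, since some nucleases attack methylated DNA, and deleting a methyltransferase might switch on a silent one.

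Use fresh, concentrated, early exponential cells, adding more cellulase if clumps remain, and try overnight recovery with cellulase. If yields stay low, conjugation is the best fallback.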